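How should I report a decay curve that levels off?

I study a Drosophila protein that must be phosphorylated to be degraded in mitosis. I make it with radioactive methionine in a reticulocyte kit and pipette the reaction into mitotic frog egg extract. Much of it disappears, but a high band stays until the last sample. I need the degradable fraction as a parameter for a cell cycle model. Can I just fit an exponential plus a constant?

Protein made in reticulocyte lysate may already be phosphorylated at time zero. If partial phosphorylation triggers destruction while hyperphosphorylation protects, those early phosphates help molecules escape, and your fitted constant partly reflects the kit.

Before fitting, split a translation. Leave one portion untreated, and incubate another for 30 minutes at 37°C with enough alkaline phosphatase on agarose beads to collapse the protein to its fastest band. Avoid soluble enzyme, which would follow it into the extract. Plain beads make a useful mock.

Pass each portion through a desalting spin column (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5) to remove beads and free label. Add 2 µL, matched for radioactivity and lysate content, to 18 µL of the same extract at 25°C and sample for an hour. Divide the total of all bands by the starting total.

A later top band and a lower plateau after treatment mean that direct addition underestimated your parameter. This bias is documented for just one protein, so repeat across extracts, and skip the treatment if the curves match.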